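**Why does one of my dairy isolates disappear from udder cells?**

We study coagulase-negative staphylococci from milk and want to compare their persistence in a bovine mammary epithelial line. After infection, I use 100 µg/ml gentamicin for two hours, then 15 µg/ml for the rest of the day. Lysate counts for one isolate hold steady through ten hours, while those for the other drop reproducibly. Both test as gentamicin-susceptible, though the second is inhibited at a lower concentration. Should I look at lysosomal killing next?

**Best answer**

First see whether the drop survives taking away that 15 µg/ml. Gentamicin crosses membranes poorly, but cells swallow it along with their medium. Given hours, it can act on internalized bacteria, and your disappearing isolate is the one it would hit harder.

Confirm that your two-hour treatment completely kills both isolates in the cell culture medium. After that treatment, give the monolayers three warm washes and lyse a set for your reference count. Feed the others medium with no gentamicin, penicillin, or streptomycin. At ten hours, look for cell loss, wash, lyse, and divide the viable count by the reference count. Run your old conditions next to these.

You also need to plate the overlying medium after the washes, partway through, and at the end. Staphylococci can grow quickly, so check that this count per well remains minor compared with the lysate. If it doesn't, wash better, replace the medium regularly, or stop earlier.

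I can't predict the effect's size in epithelial cells, particularly for bacteria inside vacuoles. Pursue lysosomes if the difference persists without the drug.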